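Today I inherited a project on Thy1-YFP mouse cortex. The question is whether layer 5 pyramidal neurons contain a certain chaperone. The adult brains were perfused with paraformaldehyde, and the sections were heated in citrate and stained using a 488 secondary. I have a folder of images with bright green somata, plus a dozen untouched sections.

Those somata could be glowing from YFP alone. In larval fish retina, YFP can endure citrate boiling that quenches GFP, and borohydride bleaching too. Findings differ among labs, and adult mouse brain needs its own test. I will image an unstained section before and after our retrieval at the staining exposure, with a treated non-transgenic littermate as my baseline. Unless YFP reaches that baseline, the chaperone goes in far-red. I will believe it is in these neurons only if that signal disappears from Thy1-YFP sections when I omit the primary.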